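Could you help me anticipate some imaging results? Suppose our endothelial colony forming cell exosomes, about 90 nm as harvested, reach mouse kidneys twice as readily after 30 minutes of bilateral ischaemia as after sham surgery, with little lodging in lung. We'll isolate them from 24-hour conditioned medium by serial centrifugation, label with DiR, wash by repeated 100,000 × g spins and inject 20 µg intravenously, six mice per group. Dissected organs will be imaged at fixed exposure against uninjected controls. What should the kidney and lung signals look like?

The camera follows DiR, so the prediction depends on whether labelled material behaves like the harvested exosomes. Dye insertion and repeated pelleting can enlarge or cluster vesicles. Mechanical trapping in lung capillaries, however, requires objects several micrometres across. Even a doubling from 90 nm falls far short, and much of the dose would have to form large clumps to redirect the signal. That is unlikely after thorough resuspension, and sizing the final preparation would check it.

DiR can also form particles that pellet with exosomes, which uninjected controls cannot reveal. These would have to supply a substantial share of the fluorescence to obscure the kidney difference. Aggregated DiR is strongly quenched, and small particles are cleared mainly by liver and spleen, so modest distortion is more likely. Dye processed without exosomes would measure this contribution.

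Ischaemic kidneys should therefore be roughly twice as bright as sham kidneys at the same time after injection, once the uninjected background is subtracted. The raw ratio will be somewhat smaller. Lung signal should be low in both groups, at or modestly above background. Liver and spleen may well be brighter than the kidneys without contradicting that result.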